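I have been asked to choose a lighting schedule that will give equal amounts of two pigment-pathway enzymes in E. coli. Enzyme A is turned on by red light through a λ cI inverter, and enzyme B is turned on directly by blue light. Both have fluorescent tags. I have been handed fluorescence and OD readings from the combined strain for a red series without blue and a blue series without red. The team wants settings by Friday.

I could read one setting off each curve, but what was cI doing during those measurements? The whole blue series was collected without red, so A was off and cI was at its highest. cI can depress a circuit that has no designed target for it. My B calibration may therefore be suppressed, and adding red could make B overshoot. Raising blue to allow for the burden of A would make that worse.

I need both tags measured over a red-by-blue grid, including zero and low intensities. At each blue setting that gives expression, I will divide B's background-corrected fluorescence per OD with red by its value without red. Above one points to repressor-associated suppression, below one points to burden, and near one could hide both.

I also want the same red sensor without its inverter. If B stops depending on red, the inverter is implicated, though that construct reverses the response and may make much less A.

The evidence is too narrow to borrow a correction factor, and costly enzymes could make burden dominate. I will convert the tag signals to protein amounts and pick settings from the measured grid.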